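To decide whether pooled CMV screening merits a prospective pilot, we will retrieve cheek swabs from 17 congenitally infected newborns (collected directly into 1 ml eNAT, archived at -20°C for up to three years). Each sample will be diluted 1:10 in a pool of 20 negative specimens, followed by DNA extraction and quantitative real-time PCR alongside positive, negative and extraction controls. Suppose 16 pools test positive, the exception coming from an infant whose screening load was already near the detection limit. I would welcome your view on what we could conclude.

These swabs will have spent up to three years at -20°C, which raises the question of whether lost DNA could distort the apparent sensitivity of pooling. Substantial loss is unlikely. eNAT is a guanidine-based medium that inactivates nucleases, frozen DNA keeps well in it, and real-time PCR needs only a short intact target. Any degradation would also make pools harder to detect, so it could not have produced the 16 successes. At worst it contributed to the one miss, and recovering that sample would only strengthen the case for a pilot.

Dilution alone is enough to explain the miss. A tenfold dilution delays amplification by about 3.3 cycles, which readily takes a borderline sample below the detection limit. Most congenitally infected newborns have salivary loads several orders of magnitude above that limit and remain clearly positive.

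Provided the controls behave, you could conclude that tenfold dilution in negative swab material preserves detection in most infected infants, with losses expected among those with the lowest loads. This models one positive in a pool of ten, since the 20 negative specimens simply supply the diluent. Detection was 16 of 17, or 94%, with an exact 95% confidence interval of roughly 71% to nearly 100%. That is good enough to justify a prospective pilot using pools of up to ten, with individual retesting of the members of each positive pool.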